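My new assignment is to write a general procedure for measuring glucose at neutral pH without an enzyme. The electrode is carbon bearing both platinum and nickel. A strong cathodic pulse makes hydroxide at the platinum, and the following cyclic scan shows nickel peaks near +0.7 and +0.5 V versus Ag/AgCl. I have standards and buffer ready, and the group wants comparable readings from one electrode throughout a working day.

Above all, I must hold the electrode at about −0.2 V for 60 s after each scan, before it sees another strong pulse. My unstirred cycle will therefore be −0.9 V for 20 s, an immediate sweep from 0 to +0.8 V and back, the mild hold, and a solution change.

My reasoning starts with which metal meets the glucose. If it were platinum or gold, brief anodic cleaning would make sense. Here it is nickel, and even holds of 0 to +0.2 V leave it less reusable, perhaps by keeping gluconate attached to the oxidized surface. Relying on the pretreatment also lets the signal slide, possibly because −0.9 V transforms the adsorbed product.

I can calibrate with R = |anodic current near +0.7 V / cathodic current near +0.5 V|, but a ratio can conceal lost sites, so I'll judge cleaning by the individual currents too. The best potential and duration aren't established. I'll cycle my most concentrated standard on separate electrodes, varying or omitting the hold, then verify baseline return and spike recovery.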